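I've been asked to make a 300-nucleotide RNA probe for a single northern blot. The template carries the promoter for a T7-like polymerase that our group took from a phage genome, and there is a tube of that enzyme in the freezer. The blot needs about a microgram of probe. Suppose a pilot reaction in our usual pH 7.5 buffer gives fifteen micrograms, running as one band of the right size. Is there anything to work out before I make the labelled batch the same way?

I know that some genome-mined relatives of T7 and SP6 give roughly two to six times more short-aptamer fluorescence at pH 6.5 than at 7.5, with most of the gain gone by 7. If I were ranking or discarding enzymes, I would assay at both values, since standard buffer could understate a candidate. But this job involves one enzyme and one blot, and that pilot would supply far more full-length RNA than I need. Finding a better optimum would change nothing I do. I'll make the probe at pH 7.5.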